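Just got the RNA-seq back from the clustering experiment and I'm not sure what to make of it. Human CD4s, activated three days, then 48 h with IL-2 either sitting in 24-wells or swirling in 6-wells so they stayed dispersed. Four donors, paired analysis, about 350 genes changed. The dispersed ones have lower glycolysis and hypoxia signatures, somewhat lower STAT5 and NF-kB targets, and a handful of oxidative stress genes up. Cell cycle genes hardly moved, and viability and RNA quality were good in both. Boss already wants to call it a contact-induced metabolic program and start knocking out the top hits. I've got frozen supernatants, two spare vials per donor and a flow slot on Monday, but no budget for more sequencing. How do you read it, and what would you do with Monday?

My best bet is that you are mostly seeing a difference in oxygenation. Settled cells deplete oxygen locally, while swirling improves its supply, which would lower hypoxia and glycolysis genes and could raise oxidative stress genes. Next likeliest is that the swirled cells are less activated. Days of gentle agitation can lower surface CD25 and ICAM-1 on activated CD4s despite added IL-2 and unchanged growth, possibly by dispersing locally exchanged cytokines. That would fit the STAT5 and NF-kB changes and some of the glycolysis drop, but it doesn't hold in every system, so check it in yours. Contact could contribute, but it changed together with motion, vessel and probably medium depth, so I would hold off on knockouts.

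Before Monday, check whether the top hits are mainly HIF targets such as BNIP3, PDK1 and SLC2A1, whether IL2RA and ICAM1 fell, and whether all four donors agree. Measure lactate and glucose in the supernatants against unused medium, correcting for volume and cell number. That tests whether metabolism really changed, though it won't tell you why.

Use one vial per donor and keep the other. In one plate format, with matched density, depth and IL-2, compare static, swirled, static with blocking anti-CD18 or anti-CD11a, and static with isotype control. Add a shallow static well with the same cells per area to improve oxygen supply while preserving clusters. Photograph everything to confirm that blockade actually dispersed the cells. If the vials are unactivated, you need five days plus recovery, so move the slot if necessary or use Monday to test the panel.

Stain for viability, CD25, ICAM-1, CD71 and one or two surface proteins from your hits. Compare intensities within each donor, because cells can dim while staying positive. Fix a separate aliquot immediately for pSTAT5, since washing and waiting lose the signal. Save supernatants for lactate and pellets for a few HIF targets by qPCR if affordable, as these are your better oxygen readouts.

If shallow medium reproduces swirling despite intact clusters, oxygen is the likely driver. If blockade reproduces it, clustering matters, although hypoxia inside clusters could still explain that. A difference that persists with good oxygenation would justify pursuing contact, though if CD25 and ICAM-1 also fall, your hits may simply track activation. For now, I'd tell your boss you have a static versus mixed culture effect, and that this experiment could save months of knockouts.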